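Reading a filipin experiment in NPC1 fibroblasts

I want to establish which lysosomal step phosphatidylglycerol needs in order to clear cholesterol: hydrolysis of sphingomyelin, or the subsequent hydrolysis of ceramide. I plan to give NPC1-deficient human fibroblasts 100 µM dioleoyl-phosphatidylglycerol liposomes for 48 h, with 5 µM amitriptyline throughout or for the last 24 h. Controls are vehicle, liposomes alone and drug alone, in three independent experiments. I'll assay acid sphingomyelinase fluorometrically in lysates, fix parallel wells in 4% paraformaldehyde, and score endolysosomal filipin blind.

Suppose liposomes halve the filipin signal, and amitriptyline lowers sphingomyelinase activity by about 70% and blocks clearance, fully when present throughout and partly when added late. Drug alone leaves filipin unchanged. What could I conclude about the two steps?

It helps to follow what the fibroblast's lysosomes experience. As liposomes arrive, their internal membranes gain negative charge, which helps recruit lipid hydrolases. Amitriptyline, a lipophilic weak base, begins accumulating within minutes, becomes protonated and inserts into those same membranes. Over the following hours, acid sphingomyelinase detaches and is degraded. However, this mechanism is not specific to one enzyme, and tricyclics of this kind also lower acid ceramidase.

Would that be enough to matter? Ceramidase would have to be largely spared for you to assign the block to sphingomyelinase. After 24 to 48 hours at a dose that removes 70% of one enzyme, substantial loss of the other is quite plausible, and your lysate assay would not see it. Even with a perfectly selective drug, the lysosome would make less ceramide from sphingomyelin, so flux through both steps would fall. Adding the drug late doesn't separate them either, because the cell simply gets a day of clearance before both are disturbed.

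The accumulated drug may also neutralise the charge that phosphatidylglycerol supplies, or hinder cholesterol export directly. Unchanged filipin with drug alone argues against gross extra storage, but these cells are already heavily loaded and have little export to lose. This remains a credible contributor to the block.

You could conclude that phosphatidylglycerol lowers endolysosomal cholesterol by an amitriptyline-sensitive process. That fits a role for sphingomyelinase, but it neither establishes which step is needed nor excludes ceramide hydrolysis. I would knock down SMPD1 and ASAH1 separately, measuring both activities along with sphingomyelin and ceramide. If clearance survives strong ceramidase depletion but fails without sphingomyelinase, and returns when that enzyme is restored, sphingomyelin hydrolysis is the required step. If ceramidase depletion also blocks it, ceramide removal matters too, and the sphingomyelinase requirement may partly reflect supplying its substrate.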